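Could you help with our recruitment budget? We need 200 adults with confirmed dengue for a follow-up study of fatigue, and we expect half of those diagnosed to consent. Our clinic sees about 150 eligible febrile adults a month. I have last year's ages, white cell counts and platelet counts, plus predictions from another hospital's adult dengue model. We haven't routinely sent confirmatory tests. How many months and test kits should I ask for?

Blood counts reflect both how many patients have dengue and what else is making people ill locally, and without diagnoses you cannot reliably separate the two. Expectation-maximisation or confusion-matrix inversion could read other platelet-lowering fevers as dengue. Averaging your predictions would partly reproduce the other hospital's prevalence. Your budget scales with 1/prevalence, so it would inherit either error.

1. Before committing, laboratory-test random or consecutive eligible patients, ignoring their scores. Around 100 give ±10 percentage points, and 400 give ±5.

2. With confirmed prevalence π, plan to test 200/(0.5π) patients, and divide by 150 for months. If π were 0.25, that would mean 1,600 kits and about 11 months. Wrongly assuming 0.35 would leave you nearly 60 participants short.

3. Repeat the calculation at the lower confidence limit to set your contingency.

4. If the application is due first, cost a range of prevalences and include the pilot testing. Treat every model-derived figure as provisional, since it could err either way.

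5. Update π as results arrive, because a rainy-season figure won't describe the whole year.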